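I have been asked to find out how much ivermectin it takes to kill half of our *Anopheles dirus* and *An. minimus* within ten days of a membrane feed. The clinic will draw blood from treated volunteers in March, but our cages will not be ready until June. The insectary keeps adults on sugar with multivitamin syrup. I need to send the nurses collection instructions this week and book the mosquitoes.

The usual choice would be to feed thawed plasma, but that would distort my comparison. At equal ivermectin concentrations, plasma kills fewer *An. dirus* and more *An. minimus* than whole blood does. No shared correction can fix that, and my drug-free controls would look normal. Freezing whole blood won't help, since few females will take it.

I'll have the nurses separate and freeze plasma at collection. In June I'll add fresh, compatible red cells to a hematocrit of 0.45, making meal concentration 0.55 times plasma concentration. This mixture isn't proven equivalent to fresh blood, so I'll compare them at matched, partly lethal concentrations in each species.

Our diet needs changing too, because prolonged vitamins can inflate the *An. dirus* LC50 by roughly two-thirds. I'll request 5% syrup with 5% sucrose for just 48 hours after emergence, then 10% sucrose. That should avoid most of the inflation while helping controls survive. The survival benefit is uncertain, so I'll check both baseline mortality and LC50 against sucrose-only siblings.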